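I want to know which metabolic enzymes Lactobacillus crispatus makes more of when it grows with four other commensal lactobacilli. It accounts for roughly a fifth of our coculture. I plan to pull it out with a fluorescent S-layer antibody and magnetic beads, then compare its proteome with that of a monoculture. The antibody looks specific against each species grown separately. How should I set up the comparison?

First make sure that the protein comes from L. crispatus. Its partners can ride through the column attached to it, and peptides shared between these relatives could then mimic increased expression. Neither antibody specificity nor extra rinsing prevents this.

1. Bind the antibody and beads, wash, and drain the pellet well, as residual serum blocks trypsin.
2. Give the cells 15 minutes at 37 °C in about 500 µL of 0.25% trypsin-EDTA. This is the key step, because it can free the partners without sacrificing label or capture.
3. Run the column, rinse three times, elute, and wash into protein-free buffer.
4. Treat the monocultures identically, then compare enzyme abundances across independent cultures.

Trypsin probably trims surface proteins, and its effect on proteomics is unmeasured, so interpret changes in those proteins cautiously. Your antigen may also be sensitive. Beforehand, compare digested and undigested halves of one sample by cytometry, and cut the time if fewer targets are recovered. Verify the eluate by plating and sequencing, since fluorescence cannot reveal a partner hidden in a bright clump.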